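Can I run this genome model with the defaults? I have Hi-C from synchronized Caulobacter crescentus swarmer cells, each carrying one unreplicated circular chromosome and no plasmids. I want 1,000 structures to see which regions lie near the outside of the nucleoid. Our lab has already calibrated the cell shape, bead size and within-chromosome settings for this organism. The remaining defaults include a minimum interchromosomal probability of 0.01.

Yes, go ahead. That default causes trouble when several chromosomes must be positioned relative to one another. Their many rare contacts collectively determine the arrangement, which is why Hi-C-only populations of 1,000 diploid genomes at 200 kb call for about 0.002. Your cells each contain a single DNA molecule, so there are no interchromosomal contacts for the setting to remove, and lowering it would add no restraints. All your contacts are governed by the settings your lab has calibrated. Build the population and apply your usual convergence and imaging checks.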